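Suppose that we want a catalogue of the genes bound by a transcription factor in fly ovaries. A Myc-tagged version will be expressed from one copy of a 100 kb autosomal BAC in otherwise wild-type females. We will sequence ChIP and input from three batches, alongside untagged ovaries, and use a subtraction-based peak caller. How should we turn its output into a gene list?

Notice that the experimental group is unusually rich in something that the instrument counts. Whenever such a trait enters a score, it can masquerade as the property of interest. Gait analysis offers an example: among mice with spinal compression, the more capable group can appear more disabled, probably because pain shortens its steps. A different kind of evidence, such as swimming speed, is needed to judge them.

Here the trait is DNA dosage. The clone's source region has three copies rather than two, giving 1.5-fold coverage, which probably pushes weak background over the threshold. The factor's neighbours would then enter the catalogue undeservedly. Sequence can serve as our swimming test, because a motif does not depend on coverage.

Input and untagged controls can leave suspect peaks throughout the BAC's interval, so remove the whole interval first, flanking genes included. Derive the motif from the peaks elsewhere. Restore a removed peak only with independent support, such as a strong match near a distinct summit, after checking how often random windows of equal size in the interval match. Assign genes last, and report the interval with its excluded and restored peaks.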